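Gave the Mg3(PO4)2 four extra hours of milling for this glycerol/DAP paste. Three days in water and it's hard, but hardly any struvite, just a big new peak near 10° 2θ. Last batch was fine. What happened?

That's most likely dittmarite, the monohydrate counterpart of struvite, whose strongest peak is near 10.1° with copper radiation. Struvite needs six waters, and finer powder probably keeps water out through narrower pores and a quickly hardened skin, even in small specimens. Go back to the old milling time. To use up this batch, try one part to three parts of your usual powder, which can also ease injection but costs some struvite.

Warm drying can also turn struvite into dittmarite, so rerun a damp, gently ground piece. If the peak disappears, dry at room temperature in future. If it actually sits nearer 11°, check for cattiite, which would suggest DAP leaching out and the powder simply hydrating.

To confirm, set some of the new powder with aqueous DAP. Getting struvite there points to water shortage in the paste.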